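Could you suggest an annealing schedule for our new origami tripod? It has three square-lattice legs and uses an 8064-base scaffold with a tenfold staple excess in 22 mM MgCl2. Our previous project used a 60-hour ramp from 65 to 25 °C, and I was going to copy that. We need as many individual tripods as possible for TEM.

Anneal only within the tripod's folding window, then cool quickly. Folding may finish within 1–4 hours, even above 60 °C, and the remaining warm time would probably add multimers. To locate the window, denature at 67 °C and cool 1 °C every 30 minutes while recording 350 nm light scattering. Keep the steps where intensity rises strongly, holding each long enough to plateau. Precede them with 15 minutes at 67 °C, and finish directly at 4 °C. Few designs support this advice, so confirm monomers by gel and TEM.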